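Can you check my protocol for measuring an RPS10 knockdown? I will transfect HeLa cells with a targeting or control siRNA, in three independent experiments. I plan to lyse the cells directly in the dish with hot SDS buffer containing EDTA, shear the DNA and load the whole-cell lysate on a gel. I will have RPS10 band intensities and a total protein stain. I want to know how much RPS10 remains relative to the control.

Your protocol is suitable, and you can keep the buffer as it is.

EDTA matters for RPS10 when you separate ribosomal particles after treatment and use the protein to say where the small subunit went. In HeLa lysate given 30 mM EDTA, RPS10 runs with smaller complexes and is undetectable in the 40S peak, so that kind of experiment needs rRNA to locate the subunits. You are loading whole-cell lysate. Bound and free RPS10 enter the same lane, and hot SDS takes the ribosomes apart anyway. Release from the subunit cannot change your total.

Proceed as for any quantitative western blot.

1. Harvest the targeting and control dishes at the same time. Rinse away the medium so that serum protein does not distort the loading.
2. Add the hot buffer, scrape thoroughly and collect everything. Shear until the lysate pipettes evenly.
3. Measure protein concentration with an assay compatible with your SDS and EDTA, and with any reducing agent present.
4. Load equal amounts, keeping each knockdown on the same gel as its control. Include a dilution series of control lysate to establish the linear range.
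5. Use a gel and transfer conditions suited to a small protein. Image the total protein stain on the membrane before blocking.
6. Probe for RPS10, take an unsaturated image, and measure the full-length band after subtracting background.
7. Divide each band's intensity by the total protein signal in its lane. Divide the knockdown value by the matched control value and multiply by 100 to obtain the percentage remaining.
8. Report the three independent values with their mean and spread.

The result describes RPS10 abundance relative to total cell protein, which is what you asked for. You need no gradient or rRNA profile to interpret it, so run the blot as planned.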